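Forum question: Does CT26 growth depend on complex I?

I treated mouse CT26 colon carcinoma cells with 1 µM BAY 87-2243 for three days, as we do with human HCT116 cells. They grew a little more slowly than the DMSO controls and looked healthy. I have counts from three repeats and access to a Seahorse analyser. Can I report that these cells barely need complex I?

Best answer: Mild slowing can arise either because cells tolerate full blockade or because much of their complex I still works. Counts cannot separate the two, and mouse cells may need roughly twenty times more BAY 87-2243 than human cells. Evidence for a species rule is thin, so measure CT26 directly.

Run a dose series reaching at least 20 µM. Record basal oxygen consumption, then inject inhibitor, oligomycin, separately optimised FCCP, and rotenone with antimycin A. Subtract each well's final rate from its FCCP rate, and divide treated by vehicle. Use the lowest dose that brings this ratio near zero. Basal readings won't do, because they can bottom out before blockade is complete.

If that dose looks alarmingly high, let a knockout judge it. Treat parental and isogenic NDUFS3 knockout cells for 72 hours with pyruvate and uridine, comparing each with its own vehicle control. Any slowing of the knockout is off-target, since it has no working complex I to inhibit.

Repeat your counts at a dose that passes both tests before claiming independence.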